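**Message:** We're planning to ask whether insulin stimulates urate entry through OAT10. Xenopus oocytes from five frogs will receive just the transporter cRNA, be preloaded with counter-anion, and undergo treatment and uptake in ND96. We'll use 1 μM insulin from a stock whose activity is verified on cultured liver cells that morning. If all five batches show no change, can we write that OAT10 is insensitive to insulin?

**Reply:** A reviewer's first thought would be inactive hormone, which your same-day verification rules out.

The weakness is that all five repeats ask the host's own pathway to pass on the signal in the same solution. If something in that solution limits the response, each repeat inherits the limitation. Agreement between batches then looks like strong evidence while leaving the protein's capacity untested.

In your design the pathway starts at the oocyte's insulin receptor, and the limiting ingredient is ND96's 2 mM K⁺. You couldn't guess that from so ordinary a concentration, but it can obscure severalfold responses, and OAT10 urate uptake does respond when K⁺ is omitted. Enhanced signalling is the probable explanation, though voltage and direct effects on transport haven't been excluded. Your proposed sentence would turn a reproducible false negative into a property of OAT10. You could claim only that you detected no change in ND96.

Add an arm in which KCl is replaced by NaCl, bringing NaCl to 98 mM. Use it for the rinse, 30 minutes of insulin pretreatment and the entire uptake. Give each buffer separate untreated and water-injected controls, and report both stimulated minus basal uptake and their ratio, since basal transport can change too. If that arm is flat, check for a rise in phospho-Akt before believing it. If uptake rises, write that OAT10 can respond in K⁺-free medium, without extending the effect size to the kidney.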